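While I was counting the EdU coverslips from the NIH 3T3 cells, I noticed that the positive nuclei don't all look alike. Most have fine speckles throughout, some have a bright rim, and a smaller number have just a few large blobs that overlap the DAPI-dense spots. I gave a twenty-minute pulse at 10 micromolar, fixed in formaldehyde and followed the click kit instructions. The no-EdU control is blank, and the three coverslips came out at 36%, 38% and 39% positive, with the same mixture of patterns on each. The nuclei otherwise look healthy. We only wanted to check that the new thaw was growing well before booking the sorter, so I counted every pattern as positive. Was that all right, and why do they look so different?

Yes, counting every pattern as positive was right. You are seeing different stages of S phase, because the genome replicates in a set order and a twenty-minute pulse labels only the regions being copied at that moment.

Fine speckles throughout the nucleus mark early S, when open, gene-rich chromatin replicates. The bright rim, often with rings around the nucleoli, marks mid S, when the heterochromatin at those sites is copied. The large blobs appear later in S and are the chromocenters, clusters of AT-rich pericentromeric satellite DNA that stain strongly with DAPI and are especially obvious in mouse cells. Speckled nuclei are usually the most common because that stage lasts longest.

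A labeled fraction of 36 to 39% is what you would expect from healthy, asynchronously growing 3T3 cells, and with agreeing coverslips and a blank control, there is nothing to repeat. Go ahead and book the sorter. Split the cells a day or two beforehand so that they are about 50 to 70% confluent at harvest, since contact inhibition will lower the S-phase fraction.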